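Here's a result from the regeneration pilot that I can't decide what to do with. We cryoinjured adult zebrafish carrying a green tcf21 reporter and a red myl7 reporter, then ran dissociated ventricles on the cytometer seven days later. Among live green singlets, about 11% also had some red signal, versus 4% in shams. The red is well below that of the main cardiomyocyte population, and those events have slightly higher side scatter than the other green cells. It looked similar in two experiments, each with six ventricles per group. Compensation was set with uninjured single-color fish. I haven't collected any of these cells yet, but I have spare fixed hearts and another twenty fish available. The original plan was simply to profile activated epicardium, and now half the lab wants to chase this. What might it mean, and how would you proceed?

Most likely these are epicardial cells carrying cardiomyocyte debris, either stuck on or engulfed. Injury-induced autofluorescence is a close second, and your uninjured controls can't exclude it. Doublets or macrophages containing both labels could also raise side scatter. Conversion to cardiomyocytes is a long shot, as tcf21 lineage tracing argues against it.

I'd give it one experiment. First section the fixed hearts, stain for both reporters and a leukocyte marker such as L-plastin, and take confocal stacks at the wound border. Internal red puncta suggest engulfment, surface patches suggest adherent debris, and diffuse signal would justify HCR for myl7.

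Then use twelve fish for six injured and six sham ventricles, keeping eight in reserve. Add a few injured green-only fish, because the same red tail in those would mean autofluorescence or spillover. At seven days, sort red-negative and red-dim green cells separately, image some of each and put the rest into lysis buffer. Myocardial RNA alone won't establish a fate change, since debris can carry it.

That keeps your profiling on track without discarding the dim cells, which may be the activated epicardium nearest the wound. I'd only start a separate project if you see red material clearly inside green, L-plastin-negative cells.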